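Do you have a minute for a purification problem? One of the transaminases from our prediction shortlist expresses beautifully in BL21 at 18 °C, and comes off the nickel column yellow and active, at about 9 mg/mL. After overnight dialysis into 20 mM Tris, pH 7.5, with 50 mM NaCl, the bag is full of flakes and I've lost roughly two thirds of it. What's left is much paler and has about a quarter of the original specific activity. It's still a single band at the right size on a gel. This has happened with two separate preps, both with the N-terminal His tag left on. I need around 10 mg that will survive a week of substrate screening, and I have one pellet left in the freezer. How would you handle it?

My best bet is that it's losing PLP during dialysis. The fading colour and lower specific activity both fit, and apo transaminases are often much less stable. Low salt at 9 mg/mL is the next suspect, followed by leached nickel bridging the His tags as the imidazole leaves.

Before thawing the pellet, incubate some surviving protein with 0.2 mM PLP for an hour at room temperature and assay it against an untreated sample. Recovery confirms cofactor loss, although no recovery could just mean irreversible damage. If there's enough, compare aliquots overnight at 50 and 300 mM NaCl, with and without PLP, to see which keeps it soluble.

For the last prep, I'd cover all three causes:

- Include 0.1 mM PLP from lysis onwards, and keep everything cold and wrapped in foil because PLP is light sensitive.
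- Use 50 mM HEPES, pH 7.5, with 300 mM NaCl and 10% glycerol. Tris is a primary amine and reacts with PLP.
- Add 1 mM EDTA to the eluted fractions to capture nickel, and dilute promptly to about 2 mg/mL.
- Replace dialysis with a desalting column equilibrated in the same HEPES buffer with PLP. If you must dialyse, try a small portion first, with PLP in the bath.
- Test a quick freeze and thaw that day. If activity holds, flash freeze daily aliquots and store them at −80 °C. Otherwise, use 50% glycerol at −20 °C.

Leave the tag on for now, since the enzyme starts out soluble and active. If it still clouds, keep it below 1 mg/mL and try a pH at least one unit from its calculated pI, then tag cleavage if you have a site. Process only half the pellet first if your previous yields suggest that will give 10 mg.

During screening, keep PLP in the reactions and run a reference substrate daily, so that fading enzyme doesn't look like a poor substrate.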